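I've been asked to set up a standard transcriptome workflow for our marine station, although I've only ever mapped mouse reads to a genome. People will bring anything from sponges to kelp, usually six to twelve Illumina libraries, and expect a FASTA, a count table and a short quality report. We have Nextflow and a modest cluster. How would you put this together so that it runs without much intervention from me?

I'd build one fixed de novo pipeline with pinned containers. Try nf-core/denovotranscript first, as it covers much of this.

1. Require a samplesheet giving species, condition and strandedness, and recommend stranded, paired 150-base reads at 25 to 40 million pairs per library.
2. Trim with fastp and remove rRNA with SortMeRNA.
3. Assemble each species' libraries together in Trinity, so counts share one reference. Start with 24 cores and 128 to 256 GB, with automatic retries. Use rnaSPAdes if memory is tight.
4. Reduce redundancy with EvidentialGene, keeping the raw assembly for anyone studying noncoding RNA.
5. Label contigs taxonomically with DIAMOND. Flag rather than delete, because symbionts may matter and many host genes have no hit.
6. Quantify the unnormalised reads with Salmon and summarise to gene clusters with tximport.
7. Report mapping rates, BUSCO, taxonomic composition and a sample PCA through MultiQC. Use the metazoan BUSCO set for sponges and stramenopiles for kelp.

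Have it warn, rather than stop, below about 70% mapping or 80% complete BUSCOs, since divergent organisms and single tissues can legitimately score low. Unlike with mouse, over 100,000 contigs is normal, and N50 tells you little.

Before opening it up, test one animal and one algal dataset. If you compare assemblers then, choose for high BUSCO completeness, then low duplication, since the usual scores can disagree: TransRate tends to favour lean assemblies even if fragmented, and RSEM-EVAL complete ones even if redundant. This varies, so check both on your test data. Send species with a good annotated genome through nf-core/rnaseq instead.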